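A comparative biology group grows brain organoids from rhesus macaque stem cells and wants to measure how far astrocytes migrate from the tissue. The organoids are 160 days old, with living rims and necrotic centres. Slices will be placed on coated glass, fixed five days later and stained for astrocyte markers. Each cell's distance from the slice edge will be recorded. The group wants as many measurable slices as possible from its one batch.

A distance exists only if a slice attaches and its rim then sends out cells. Therefore:

Expected usable slices = slices plated × P(attachment) × P(outgrowth, given attachment).

Slicing weeks ahead aims to raise the last factor by preventing necrosis. Yet the gain is limited, because the rim is alive anyway. A dead centre tends to detach, leaving a ring capable of outgrowth.

Meanwhile, storage endangers the middle factor, since even a few days of floating can prevent attachment. As that factor approaches zero, so does the yield, however healthy the tissue. It follows that the group should tolerate core necrosis and minimise time afloat.

The organoids should thus stay whole until plating day. Coat the glass beforehand with poly-D-lysine followed by Matrigel, cut 200–250 µm sections, allow 1–3 hours of incubator recovery, and plate everything with a healthy rim. Count attached slices at the day-two feed.

The premise comes from sparse, qualitative observations and may not transfer exactly to macaque tissue. To check it, hold a few spare slices for several days and compare their attached fraction with that of the fresh ones.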